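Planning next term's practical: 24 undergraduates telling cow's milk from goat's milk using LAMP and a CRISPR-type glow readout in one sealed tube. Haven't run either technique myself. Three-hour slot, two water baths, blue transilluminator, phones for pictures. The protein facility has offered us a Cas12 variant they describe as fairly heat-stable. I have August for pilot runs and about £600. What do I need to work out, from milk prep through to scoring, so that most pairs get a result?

First establish whether the Cas12 survives LAMP, because "fairly heat-stable" may not mean 40 minutes at 60 °C. I would plan on two stages in one sealed tube: amplify at 62 °C for 40 minutes with Cas12, guide and reporter as a droplet in the cap, then cool, shake down and incubate for 15 minutes in the second bath at the enzyme's preferred temperature. Overlay the LAMP mix with mineral oil and keep caps above water.

Ask the facility for that temperature, its upper limit, the PAM and the guide scaffold. Choose published cow and goat mitochondrial LAMP primers, with a species-specific guide inside each amplicon. Start with 20 µL LAMP and a 5 µL droplet, giving final concentrations of 100 nM Cas12 complex and 1 µM quenched FAM DNA reporter.

For milk, try a tenfold dilution in water, ten minutes near boiling and 2 µL per reaction. If that is unreliable, try Chelex or supply extracted DNA. Pilot the brands you will use in class.

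In August, get LAMP and detection working separately, then test the cap format against everything mixed at about 46, 50, 54 and 58 °C, staying below the enzyme's limit. Cooler tubes may glow better despite slower LAMP, because a nuclease that stays active needs little amplicon. This depends on your enzymes and primers, so judge by glow against a blank at each temperature. Choose the mixed version only if it is equally reliable. Check cross-reactions at your chosen temperature, then have a novice follow your handout, aiming for 19 correct tubes out of 20.

Give each of 12 pairs six tubes: an unknown, a positive and a blank for each species. With pilots and spares, allow 200 reactions. Budget roughly £280 for LAMP reagents, £250 for primers, guides and reporter, and £70 for consumables, but get quotes early because it is tight.

With pre-aliquoted reagents, allow 50 minutes for briefing and preparation, 65 for incubations and 20 for scoring. Photograph through the orange filter in a dark box at fixed exposure, counting a result only when its positive glows and its blank stays dark. Keep a successful set as backup, and never open finished tubes in the classroom or setup area, since pilot amplicon could contaminate the whole practical.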